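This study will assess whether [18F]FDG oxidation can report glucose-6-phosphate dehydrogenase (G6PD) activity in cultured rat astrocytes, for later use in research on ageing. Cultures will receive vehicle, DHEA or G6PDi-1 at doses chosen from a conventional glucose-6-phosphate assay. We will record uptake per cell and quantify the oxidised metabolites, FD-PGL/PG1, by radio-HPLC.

The primary comparison will be control cells against separate, immunoblot-confirmed knockdowns of G6PD and hexose-6-phosphate dehydrogenase. We will attribute FD-PGL/PG1 to an enzyme only if its depletion reduces the peak. Drug responses will be secondary, even if they agree, because both compounds can elevate uptake and FD-PGL/PG1 where G6PD knockdown lowers that metabolite. Since potency against glucose-6-phosphate cannot predict this direction, each drug will also be compared with vehicle in lysates given FDG-6-phosphate. Existing evidence is sparse and inconsistent, so we will use two-sided tests to determine how astrocytes respond.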